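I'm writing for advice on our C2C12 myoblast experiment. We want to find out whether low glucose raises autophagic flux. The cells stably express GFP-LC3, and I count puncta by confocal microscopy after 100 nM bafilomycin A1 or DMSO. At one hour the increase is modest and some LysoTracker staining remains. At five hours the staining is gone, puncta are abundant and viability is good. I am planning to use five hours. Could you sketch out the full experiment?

Hold off on five hours until you have seen what the drug does to cells that cannot make autophagosomes. Your checks show that lysosomes are neutralized and cells survive. They cannot show where the puncta came from, and any drug-induced aggregates or other labelled structures would inflate your flux.

1. Obtain a matched autophagy-null line, such as a verified FIP200 knockout, expressing the same reporter at a similar level. A knockdown with substantial remaining autophagy cannot serve.
2. Treat both lines with bafilomycin or DMSO at both glucose levels. Try half an hour and one, two, three and five hours. Score roughly 200 cells per group and time over three independent experiments.
3. Track lysosomal acidity in parallel wells, and watch survival, especially in glucose-deprived knockouts.
4. For every combination, subtract mean puncta per cell in DMSO from the mean in bafilomycin to get Δ. Knockouts may contain spots already, so only their change matters.
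5. Find your two limits. The lower is the first time with impaired lysosomes and a reproducibly positive parental Δ. The upper is the onset of a knockout response, or any earlier saturation or decline in health. This is the decisive step, and leftover LysoTracker staining is no reason to go past the upper limit.
6. Select a single time within the limits for both glucose levels. Test that exact time, since a value between sampled points is only a guess. The confidence interval for knockout Δ should rule out an effect big enough to change your answer. If the limits leave no room, try another dose or inhibitor.
7. Compare glucose levels using log2(bafilomycin mean/DMSO mean) from each experiment, where zero means no detectable flux. Give Δ and both means as well, because low glucose may raise the baseline and so lower the ratio.
8. Confirm the finding with lysosomal protease inhibitors, timed by the same procedure.

Present the flux as relative, since the block may be partial. This plan also leaves open whether bafilomycin itself stimulates real autophagy.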